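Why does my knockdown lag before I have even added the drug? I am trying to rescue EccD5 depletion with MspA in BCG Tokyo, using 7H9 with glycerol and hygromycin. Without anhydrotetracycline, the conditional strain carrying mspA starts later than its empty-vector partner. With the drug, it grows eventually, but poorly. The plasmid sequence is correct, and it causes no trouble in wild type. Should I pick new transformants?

Change the broth before changing clones. 7H9 supplies about 4 µM copper and 3.5 µM zinc, and each can hold back an MspA-expressing ESX-5 conditional strain, drug or no drug. People tend to remove copper, see no improvement and dismiss metals, although the zinc is still there. Wild type tolerates the porin, so it gives no warning. Imperfect ESX-5 activity may leave cells unable to handle incoming metals, but that is unproven.

Assemble the base yourself without copper, zinc, iron, albumin or Tween, and add 0.5% glycerol and 0.01% tyloxapol. Everything will grow more slowly, so compare only within that medium. If growth is impractically weak, restore ferric ammonium citrate at 40 mg/L.

In parallel flasks, return each metal singly at its 7H9 concentration. This matters because the pattern, including iron tolerance, rests on a single M. tuberculosis strain.

Once your untreated pair grow together, repeat the depletion. Look for glycerol-dependent growth matching the unrepressed controls while the repressed vector strain stays inhibited. Then confirm that EccD5 remains depleted and PDIM is retained.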